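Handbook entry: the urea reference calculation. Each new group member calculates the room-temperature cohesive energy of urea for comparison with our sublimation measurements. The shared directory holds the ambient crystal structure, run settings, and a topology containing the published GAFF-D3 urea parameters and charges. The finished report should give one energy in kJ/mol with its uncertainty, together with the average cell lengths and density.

A rushed calculation would mix the initial relaxation into the averages or divide by unit cells instead of molecules. Those are the ordinary errors to avoid here.

A deeper problem arises when urea is parameterized through LigParGen. Its charges are much stronger than those of tabulated OPLS-AA and apparently drive the solid amorphous while leaving the energy plausible. Our directory uses published GAFF-D3 charges, and that model preserves urea's ambient packing. There is therefore no need for a charge investigation or a second force field. Follow the normal routine.

1. Replicate the unit cell five times in each direction. This gives 250 molecules, because each cell contains two. Keep the cutoff below half the shortest box length, as periodic boundaries require.
2. Minimize the structure, then equilibrate at 300 K and 1 bar. This removes initial strain that would bias the averages.
3. Collect 10 ns with the box lengths scaled independently, since a crystal responds differently along different directions.
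4. View the trajectory, as with any run, to catch setup mistakes. The molecules should stay ordered, and the two equivalent axes should share an average length.
5. Simulate one isolated molecule at 300 K with the same topology. This supplies a gas reference with matching intramolecular terms.
6. Divide the crystal's mean potential energy by 250 and subtract the isolated molecule's mean. Estimate the uncertainty from block averages, because neighboring frames are correlated.
7. Set the magnitude beside the sublimation enthalpy. The signs are opposite, and the comparison is approximate because the enthalpy also includes an RT term of about 2.5 kJ/mol.
8. Record the cell lengths and density. Fixed-charge urea models commonly pack too tightly by roughly a tenth, sometimes more, so this alone is no reason to withhold the result.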